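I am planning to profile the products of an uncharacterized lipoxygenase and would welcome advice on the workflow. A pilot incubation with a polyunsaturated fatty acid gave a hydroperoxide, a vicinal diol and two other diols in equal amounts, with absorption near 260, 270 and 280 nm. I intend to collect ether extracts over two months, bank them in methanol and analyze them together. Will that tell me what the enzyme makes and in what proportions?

Change the storage step first. Your diols and triene spectrum suggest a leukotriene A-type epoxide, and these can live far longer than leukotriene A4 itself. The 15,16-epoxide from α-linolenic acid seems to withstand a 30-minute neutral incubation followed by ether extraction. Banked in methanol, it slowly becomes an equal pair of 9-methoxy-16-hydroxy compounds that the enzyme never made.

Work as though your extracts contain epoxide. Limit acid exposure, remove water and evaporate without warming. Analyze each extract promptly if you can. Otherwise, put it in about 1 mL of dry acetonitrile at −80°C under argon, in amber glass with a PTFE-lined cap. Keep any methanol exposure short during reduction and esterification.

Set aside one aliquot in methanol as a comparison. If twin peaks develop there alone, confirm them as methoxy adducts by GC/MS. They indicate that epoxide reached the vial, so diols alone would underestimate its formation.

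Your epoxide might instead hydrolyze completely before extraction. Aprotic storage is also a reasoned precaution that has not been validated, so compare fresh and stored material before committing the whole series.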